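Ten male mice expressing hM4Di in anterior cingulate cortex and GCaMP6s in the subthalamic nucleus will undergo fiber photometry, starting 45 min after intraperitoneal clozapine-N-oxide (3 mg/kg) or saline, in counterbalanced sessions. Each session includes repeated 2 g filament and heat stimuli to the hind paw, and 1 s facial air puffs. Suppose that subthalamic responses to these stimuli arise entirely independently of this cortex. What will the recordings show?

If the subthalamic responses owe nothing to the anterior cingulate, inhibiting that cortex removes none of their drive. Any difference between sessions would have to come from something else the treatment does. Injection stress, handling and tethering are shared with saline, while counterbalancing spreads habituation and bleaching across both conditions.

The main candidate is the drug itself. Mice convert some clozapine-N-oxide to clozapine, which enters the brain, is present at 45 minutes and can act on native serotonin, histamine, muscarinic and dopamine receptors. Saline does not control for this. To produce a convincing false suppression, however, exposure would have to appreciably blunt arousal or sensory responses to heat and facial air puffs. At 3 mg/kg, the small converted fraction is generally below overtly sedating levels. Subtle effects are possible, but a substantial loss of these brisk responses is unlikely, and would be a greater concern at roughly 10 mg/kg or above.

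A second possibility is that cortical inhibition changes background subthalamic activity even though the evoked input is independent. A quieter baseline could inflate z-scores without changing the response itself. This would require a sizeable change in baseline variation, which also reflects other inputs and instrument noise, so the effect is probably small and can be checked against ΔF/F. The drug itself should contribute no meaningful absorption or fluorescence at GCaMP wavelengths.

The recordings should therefore show stimulus-locked calcium rises to the filament, heat and air puffs, each with about the same amplitude and time course after clozapine-N-oxide as after saline. The three stimuli may differ from one another, but no consistent drug-related reduction is expected. If one did appear, giving the same dose to mice lacking hM4Di would test for an off-target action.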